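Good release in standard simulated intestinal fluid seems to promise that a drug will be absorbed after meals. With one acid-resistant polymer carrier, that promise can fail. At the lower pH reported in fed monkeys, the carrier barely dissolves, and the trapped drug probably crystallizes.

Conversely, a useful RNA-making enzyme can look feeble in the mildly alkaline buffer designed for the standard T7 enzyme, because it prefers mild acidity. In each case, one customary condition misrepresents performance under others.

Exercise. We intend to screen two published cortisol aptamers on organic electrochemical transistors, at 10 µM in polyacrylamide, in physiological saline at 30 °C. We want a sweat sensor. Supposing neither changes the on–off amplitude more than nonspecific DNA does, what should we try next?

Solution. Both failures would come from one shared environment, and a candidate outside its working range can resemble one that never works. Here the aptamers replace the carrier and enzymes, and temperature replaces pH. Ordering new sequences might mean abandoning good ones.

Nor should we blame cortisol's lack of charge, since such gels can sense it, evidently through capacitance. An aptamer can bind without signalling at 30 °C yet respond in opposite directions on either side, apparently because temperature changes its refolding. Retest three gels each at 21, 25, 35 and 37 °C against fresh blanks, recording polarity at each. Where a trace stays flat, use calorimetry to distinguish silent binding from none. Keep a candidate only if its sign holds across the operating range, or thermostat it away from the null.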